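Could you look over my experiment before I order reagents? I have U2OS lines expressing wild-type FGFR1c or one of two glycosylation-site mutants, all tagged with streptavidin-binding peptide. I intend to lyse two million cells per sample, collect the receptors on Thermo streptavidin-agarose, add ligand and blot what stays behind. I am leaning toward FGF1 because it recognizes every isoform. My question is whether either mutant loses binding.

Order FGF2 for this. Its higher basicity might make you expect dirtier blots, yet FGF1 can cling to that particular resin without any receptor, concealing a loss of binding.

Set up four tubes with equal resin: your three receptors and empty beads. Incubate each with 5 µg FGF2 for an hour in the cold, wash in buffer containing 0.3% Nonidet P-40, and finish with PBS. These conditions have had little testing, so verify that the empty lane is much fainter than wild type. Then compare background-subtracted FGF2 per unit of captured FGFR1.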